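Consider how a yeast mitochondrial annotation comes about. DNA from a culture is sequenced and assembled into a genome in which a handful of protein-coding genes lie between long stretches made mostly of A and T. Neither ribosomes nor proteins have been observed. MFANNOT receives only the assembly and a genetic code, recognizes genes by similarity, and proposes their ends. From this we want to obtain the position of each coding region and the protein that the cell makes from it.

Define coordinates with `-g 4`, then translate the joined exons separately with the organism's own code, which is table 3 for Saccharomyces.

To see why, suppose A and T each make up 45% of a flank. With independent bases, a triplet reads AUA with probability 0.45³, or roughly one in eleven. Table 3 lets MFANNOT start there, so many genes grow upstream of their true AUG. Table 4 removes that option in MFANNOT while preserving the stops. However, it reads CUN as leucine and AUA as isoleucine, where Saccharomyces uses threonine and methionine. Translation must therefore be a separate step.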